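Can a signal rise without the thing it stands for? Fluorescence anisotropy detects a protein by the slower tumbling of a probe bound to it. DNA and RNA in cell extracts raise the reading even without that protein, probably by thickening the liquid, and so imitate binding.

In balls of tumour cells, LysoTracker Deep Red might be taken for a stress indicator. However, it stains the living outer layers, so large untreated balls give more total light than small drugged ones. Each signal carries an extra quantity that can decide the comparison.

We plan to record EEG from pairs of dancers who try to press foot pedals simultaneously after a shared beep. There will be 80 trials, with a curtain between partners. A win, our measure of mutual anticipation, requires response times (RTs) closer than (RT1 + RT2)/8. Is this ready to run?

A small gap can arise in more than one way, and pairs rich in the unintended ingredient will look skilled.

| Score | Read as | Also raised by |
|---|---|---|
| Anisotropy | Binding | Nucleic acids |
| Total light | Stress | Living tissue |
| Wins | Anticipation | Uniformly quick reactions |

With buttons, partners can satisfy this rule by racing independently. Pedals may likewise overstate coordination, although findings across labs are mixed.

Before running, narrow the margin smoothly for fast presses. Replace each RT under 1.6 s with (exp(RT) − 1)/2.5, in seconds, when calculating the margin, and leave the gap raw. Warn the dancers that speed makes winning harder, without disclosing the formula or breakpoint. Then pilot deliberate racing against deliberate coordination, since feet may need different constants, and tighten the fast margins if racing does equally well.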